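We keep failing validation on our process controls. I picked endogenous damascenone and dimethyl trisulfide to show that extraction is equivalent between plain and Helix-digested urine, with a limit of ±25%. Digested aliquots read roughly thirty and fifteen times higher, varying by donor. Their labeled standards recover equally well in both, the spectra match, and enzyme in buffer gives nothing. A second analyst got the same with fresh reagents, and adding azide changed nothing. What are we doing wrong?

Your extraction looks fine, and the problem is the choice of controls. Helix digestion can raise both compounds tenfold or more, even though neither has an obvious conjugation site. They are almost certainly being generated from urinary precursors, so they can't be expected to agree within 25%. Equal recovery of the labeled standards already shows equivalent extraction, and your other checks argue against contamination, microbes and technique.

Damascenone may form from conjugated dietary precursors, and crude Helix preparations have glycosidase and other side activities. The route to dimethyl trisulfide is less certain, but release and oxidation of sulfur precursors is plausible. Differing precursor levels would explain the donor variation.

Rewrite the criterion around the labeled standards, spiked into both matrices before extraction and measured against a separate standard added afterward. Apply ±25% to that comparison, and document why you changed it. Check digestion separately with a known glucuronide and sulfate, and track precision with pooled urine, giving plain and digested aliquots their own targets. Match the labeled spikes and calibration ranges to the levels you measure in each, or the digests may be underspiked and above the curve.

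To identify the responsible step, compare unincubated urine with aliquots incubated in buffer alone, with heat-inactivated enzyme and with active enzyme. A rise only with active enzyme indicates enzymatic release, a rise in buffer implicates pH and warmth, and an extra rise with inactivated enzyme suggests nonenzymatic chemistry from the preparation.

Report plain results as free concentrations and digested results as measured after treatment, since the increase may not all be deconjugation.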